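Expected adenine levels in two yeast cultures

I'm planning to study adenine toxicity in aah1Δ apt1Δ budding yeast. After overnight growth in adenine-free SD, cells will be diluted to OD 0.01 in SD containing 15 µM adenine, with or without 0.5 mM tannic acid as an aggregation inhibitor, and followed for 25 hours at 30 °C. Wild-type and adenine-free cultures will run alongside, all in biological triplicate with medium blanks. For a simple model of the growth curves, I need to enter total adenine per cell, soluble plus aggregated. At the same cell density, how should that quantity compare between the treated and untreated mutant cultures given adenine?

Enter approximately the same total adenine per cell for both mutant cultures. An aggregation inhibitor should change how that total is divided between soluble and aggregated forms, with little effect on the sum.

The total depends on what cells take up or generate, what they convert or release, and dilution by growth. Without Aah1 they cannot deaminate adenine to hypoxanthine, and without Apt1 they lose the main route to AMP. Tannic acid restores neither enzyme, so adenine kept soluble still has almost nowhere to go metabolically. Both cultures also start with the same supply and inoculum, and at equal density they have gone through the same number of doublings.

Tannic acid is in about 33-fold excess, so could it hold adenine in the medium? To matter, binding would have to pull free adenine down to the low micromolar range, where the high-affinity Fcy2 transporter begins to slow appreciably. Stacking between polyphenols and purines in water is generally weak and reversible. With a rough dissociation constant of 1 to 10 mM, about 10 to 14 µM of the initial 15 µM would remain free, and the complexes would release more as uptake proceeded. That is too small an effect to warrant separate totals in a simple model.

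For scale, the medium supplies 15 nmol/mL. At roughly 2 × 10⁷ cells/mL, complete uptake would contribute about 0.75 fmol per cell in either culture, in addition to adenine made internally. Compare by density, as you propose, because a culture relieved of toxicity will reach a given density sooner.

Use a treated-to-untreated ratio of about 1 for total adenine, and represent tannic acid as lowering the aggregated fraction and the growth penalty attached to it.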